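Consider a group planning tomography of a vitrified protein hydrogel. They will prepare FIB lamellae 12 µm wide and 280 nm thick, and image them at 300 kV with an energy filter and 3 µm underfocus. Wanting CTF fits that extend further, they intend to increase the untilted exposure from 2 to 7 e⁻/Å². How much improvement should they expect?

The plan treats the limit as a shortage of counts, although the measurement pools material lying at many distances from focus. Pooling slightly mismatched oscillations damps them wherever they drift out of phase. Additional counts then establish the surviving oscillations more firmly without bringing back the others.

Each layer of gel contributes its own Thon rings, and the mismatch grows towards the edge of the spectrum. The group may therefore spend more of its dose budget, obtain a higher score, and mistake that for finer information.

In cellular lamellae, raising the untilted dose within about 1–9 e⁻/Å² increases confidence but leaves maximum fitted resolution nearly constant. Resolution tracks local thickness instead, probably because of this defocus spread. For a hydrogel, little improvement is a reasonable suspicion that needs testing. The group should mill some lamellae near 280 nm and others near 170 nm, image fresh areas of each at both doses, and measure local thickness by tomography. Score and fitted resolution should be plotted separately against thickness. If the gel behaves like cells, the two doses should fall on much the same resolution curve, and the group should mill to the thickness at which that curve reaches the resolution required.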